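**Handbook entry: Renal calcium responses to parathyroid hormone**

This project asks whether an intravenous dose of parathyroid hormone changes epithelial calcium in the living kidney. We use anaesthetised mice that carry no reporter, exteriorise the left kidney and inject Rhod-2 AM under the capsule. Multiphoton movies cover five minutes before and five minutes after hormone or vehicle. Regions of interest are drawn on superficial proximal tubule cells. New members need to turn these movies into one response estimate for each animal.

1. **Keep the subcapsular injection.** This route fails when the target is the collecting duct, which stays almost unlabelled even with an anion transport inhibitor and needs tubular or interstitial micropuncture. Our measurements come from proximal tubules, which load from beneath the capsule, so micropuncture is unnecessary.

2. **Allow about 30 minutes before imaging.** Cellular esterases must cleave the AM groups before the dye can report calcium.

3. **Select healthy cells with diffuse cytoplasmic staining.** Injury disturbs calcium, and a punctate pattern suggests that Rhod-2 has collected in mitochondria.

4. **Acquire at about 1 Hz with fixed settings.** Changing laser power or gain between the two five-minute windows would alter fluorescence regardless of calcium.

5. **Subtract background and divide each trace by its resting fluorescence.** The resulting F/F₀ allows for differences in how much dye each cell holds.

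6. **Average the change in F/F₀ within each mouse, then compare hormone with vehicle.** Cells from one kidney are not independent, and the vehicle animals account for drift and the injection itself.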